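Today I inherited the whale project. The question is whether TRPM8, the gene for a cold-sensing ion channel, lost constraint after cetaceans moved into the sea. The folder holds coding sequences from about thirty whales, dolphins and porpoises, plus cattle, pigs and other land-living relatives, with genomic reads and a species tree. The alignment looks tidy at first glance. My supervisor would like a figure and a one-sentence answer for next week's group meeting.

The quick route is to label every cetacean as test in RELAX and read off K from ω(test) = ω(reference)^K, where ω is dN/dS. But that assumes they all share one regime. If toothed whales had intensified (K > 1) and baleen whales had relaxed (K < 1), I could get a convincing p-value for intensification and miss the very thing I was asked about. I don't know how common such reversals are, so I need to look in these data.

First I'll check stops, frameshifts and splice-site mutations against the reads and draw them on the tree. Different mutations in different lineages would suggest independent losses. Pseudogenes stay in if they align, with broken codons masked. If they don't, the mutations themselves are my evidence.

I'm committing to the groups now: baleen whales and toothed whales. That holds even if every reading frame is open, because constraint can ease before a gene breaks. I won't subdivide down to a few short branches, where I'd have little power.

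Then I'll do the all-cetacean run as a provisional answer, followed by the two runs that really count. Each group gets tested with its internal branches against the same land mammals. I must name that reference explicitly and leave the other whales unlabelled, or they could end up in my baseline. I'll correct for multiple testing.

If both K values fall on the same side of 1, my supervisor gets one sentence. If they conflict, the answer takes two, and I'll confirm what happens to the pooled fit with the apparent driver removed. A nonsignificant group just means I can't tell.

Finally, I'll compare everything with my mutation map and branch-model dN/dS, distrusting any intensification among pseudogenes. I'll rerun with intact copies only, and try the same groups on related TRP channels. Even clear relaxation won't prove that the channel has stopped working.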